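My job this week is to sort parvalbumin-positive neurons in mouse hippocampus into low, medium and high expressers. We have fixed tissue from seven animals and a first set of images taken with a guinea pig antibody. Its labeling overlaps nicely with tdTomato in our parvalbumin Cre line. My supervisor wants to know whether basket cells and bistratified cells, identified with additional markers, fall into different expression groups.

What do I actually know? The overlap tells me that the right neurons are labeled. It leaves open whether one class stains faintly because its epitope is harder to reach. That would survive percentile cutoffs and recur in every mouse. Nor can tdTomato brightness help, since a separate promoter drives it after recombination.

I therefore need a second antibody, from another host and ideally against another epitope, in the same sections. After titration, single-antibody competition controls and a dye swap, I'll measure both background-subtracted means, A and B, inside tdTomato masks. For cells well above background, I'll plot d = log2(A/median A) − log2(B/median B) against class and soma size, with medians taken per field. A gap of one between classes means twofold disagreement.

Then comes the deciding step: I'll build the groups once per antibody, cross-tabulate them and repeat the class comparison with animals as replicates. The effect must keep its direction and clearly exceed the disagreement. If it doesn't, picking the brighter stain settles nothing, and we would need something like an endogenous protein tag.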